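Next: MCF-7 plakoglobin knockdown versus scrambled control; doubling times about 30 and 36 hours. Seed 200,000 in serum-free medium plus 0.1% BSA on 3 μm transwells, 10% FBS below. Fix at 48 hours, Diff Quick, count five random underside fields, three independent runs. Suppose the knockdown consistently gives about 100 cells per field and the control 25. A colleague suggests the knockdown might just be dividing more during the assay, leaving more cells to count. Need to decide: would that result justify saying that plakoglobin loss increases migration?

The obvious reading is that 100 versus 25 cells per field, consistent over three runs, means about four times as many knockdown cells crossed the filter.

Extra division could undo that if it gave anything near a fourfold advantage in 48 hours. At a 30-hour doubling time, the knockdown expands by 2^(48/30), or about 3.0-fold. At 36 hours, the control expands by 2^(48/36), or about 2.5-fold. The advantage is only about 1.2-fold, which would turn 25 cells per field into roughly 30. That also assumes full-speed growth throughout, whereas the cells start in serum-free medium and need time to attach, so the real contribution is probably smaller. Even if the controls never divided and the knockdown grew at its full rate, growth would supply only threefold.

Allowing for the known growth difference leaves roughly a 3.3-fold increase. The migration reading holds, and the result would justify saying that plakoglobin knockdown increases MCF-7 transwell migration towards serum. Report the fourfold difference with the doubling times alongside it.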